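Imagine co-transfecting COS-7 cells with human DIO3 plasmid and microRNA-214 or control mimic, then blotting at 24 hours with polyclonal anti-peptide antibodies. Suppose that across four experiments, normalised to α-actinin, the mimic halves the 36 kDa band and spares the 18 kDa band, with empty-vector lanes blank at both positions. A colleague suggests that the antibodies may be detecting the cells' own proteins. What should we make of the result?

Your colleague's suggestion is reasonable for polyclonal antibodies, but endogenous proteins would have to supply a substantial share of either band to distort this result. Empty-vector cells experience the same transfection and the same 24-hour wait, and their lanes are blank at both positions. A host protein would have to appear only when DIO3 is expressed and also be recognised by these antibodies. That is far less likely than both bands coming from the plasmid.

It helps to follow a DIO3 transcript through that day. Each ribosome meets a UGA codon a little over halfway along the coding sequence. With help from the SECIS element in the 3′ untranslated region, some insert selenocysteine and complete the roughly 36 kDa enzyme. Others terminate, leaving a product of about 18 kDa. The smaller band is therefore most plausibly truncated DIO3, provided the antibodies recognise a peptide upstream of that codon. Both products accumulate while the mimic is present, so the blot records their production and turnover up to lysis.

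Could the mimic simply reduce plasmid delivery or general translation? That would need to be a roughly twofold effect, and it should lower both products. The spared 18 kDa band argues against it, assuming that band is within the blot's linear range. Simple destruction of the shared transcript would likewise tend to lower both, although different protein lifetimes could blur that comparison.

I would accept that microRNA-214 roughly halves plasmid-derived full-length DIO3 in these cells, and that endogenous cross-reactivity does not explain it. Sparing of the probable truncated product suggests an effect on selenocysteine insertion, without proving it. The short form need not rise noticeably, since insertion is usually inefficient. To establish the mechanism, measure the transcript and compare constructs with a mutated microRNA site or cysteine in place of selenocysteine.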